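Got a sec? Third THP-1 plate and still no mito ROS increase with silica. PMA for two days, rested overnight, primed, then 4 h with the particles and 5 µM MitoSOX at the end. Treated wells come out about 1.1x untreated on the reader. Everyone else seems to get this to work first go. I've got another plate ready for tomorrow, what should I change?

I'd change the readout, because plate readers often miss modest MitoSOX shifts. This trips up plenty of people. For tomorrow:

1. Add a positive control, 10 µM antimycin A for 30 minutes, plus unprimed cells, since priming can raise the baseline.
2. Sample at 1, 2 and 4 hours, as the strongest responders may die and wash away.
3. Load fresh MitoSOX at 1 to 2.5 µM for 20 minutes in warm HBSS, since 5 µM can stress mitochondria.
4. Image the cells or run flow with a viability gate. If you must use the reader, subtract silica-only blanks.

If antimycin is flat too, the problem is dye or detection. If only silica is flat, check supernatant IL-1β. If that's low, check priming, then sonicate and titrate the particles.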